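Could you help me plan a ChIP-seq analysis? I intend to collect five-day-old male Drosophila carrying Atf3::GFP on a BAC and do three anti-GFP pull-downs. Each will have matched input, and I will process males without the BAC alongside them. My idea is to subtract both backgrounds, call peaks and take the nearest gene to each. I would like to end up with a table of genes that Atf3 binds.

Set aside the peaks in the BAC's source interval before you assign any genes. In these flies that interval takes about a quarter of all calls despite both subtractions, so your table would list the neighbors of atf3 on weak evidence. Copy number is the likely reason. Transgene reads map to the native locus, and if ChIP and input both rise by a factor c, subtraction leaves c × (ChIP − input).

1. Look up both ends of the clone, so that you cover the entire insert.
2. Count its peaks to document the excess. An even spread would give N × L/G, where N is your total peak count, L is the clone length and G is the mappable genome size. Count flanking windows of length L too, since real sites cluster.
3. Derive the Atf3 motif using only peaks outside the interval. Scan random, peak-sized windows inside it to learn how often a match occurs by chance.
4. Restore interval peaks that contain the motif. If random windows match about as often, wait for other support.
5. To explore the excess, first try calling peaks again by comparing the ChIP/input ratios of the two genotypes. Ratios cancel a purely multiplicative copy effect, but leave more efficient pull-down uncorrected. If the pile-up disappears while known sites elsewhere remain, that favors copy number. If it stays, simple multiplication does not account for it.
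6. Test any interval peak your conclusions depend on by ChIP-qPCR, because a motif does not prove binding and the filter can discard real sites. Use a native Atf3 antibody or an endogenous tag in males without the transgene, as the BAC line could repeat the bias.

Then build your table from the outside peaks plus those you restored, and report which interval calls you kept and which you excluded.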